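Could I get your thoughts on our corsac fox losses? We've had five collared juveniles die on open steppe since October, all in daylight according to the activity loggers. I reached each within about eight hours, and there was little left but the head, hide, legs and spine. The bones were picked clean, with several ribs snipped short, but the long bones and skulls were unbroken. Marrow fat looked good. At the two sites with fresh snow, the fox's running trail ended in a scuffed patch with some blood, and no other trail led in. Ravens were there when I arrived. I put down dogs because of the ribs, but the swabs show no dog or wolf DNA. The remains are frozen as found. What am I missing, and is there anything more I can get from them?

My best bet is an eagle, most likely a golden eagle. A running trail ending in blood with no other trail leading in points to attack from the air, and daylight deaths fit. Eagles can snip ribs, pick bones clean and leave the skull intact, whereas dogs and wolves usually crush long bones and skulls. Ravens probably did some of the cleaning. An eagle owl is less likely given the timing, and good marrow argues against starvation.

Your best remaining evidence is inside the mouth and hide. Thaw one fox in the fridge and swab any punctures and rib ends before further handling. Note whether the jaws are closed, then search from teeth to throat for feathers, since a fox that bites back may retain them after its wounds are eaten. Photograph any in place, store them dry and have them identified, as they could be from prey or ravens. An empty mouth excludes nothing.

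Then skin it completely, including the head, and examine the flesh side, backlighting it to find holes. Look for a few deep, widely spaced punctures, especially over the upper neck and shoulders, sometimes three opposing one, rather than paired canine marks. Photograph them with a scale. Surrounding haemorrhage indicates wounding in life, though freezing can cause misleading staining.

Ask the lab to test the new swabs and existing extracts with bird primers, since a canid assay would miss eagles. Expect raven DNA, and remember that eagle DNA alone could reflect scavenging. Have brain tested for rabies and distemper, and take rabies precautions yourself, especially around the mouth.

At the next site, look for wing marks, feathers, plucked fur and streaks of whitewash. For now, I'd record the two snow cases as probable eagle kills and the others as undetermined. Eagle feathers in the mouth would make those probable too, and talon wounds with haemorrhage would settle it.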